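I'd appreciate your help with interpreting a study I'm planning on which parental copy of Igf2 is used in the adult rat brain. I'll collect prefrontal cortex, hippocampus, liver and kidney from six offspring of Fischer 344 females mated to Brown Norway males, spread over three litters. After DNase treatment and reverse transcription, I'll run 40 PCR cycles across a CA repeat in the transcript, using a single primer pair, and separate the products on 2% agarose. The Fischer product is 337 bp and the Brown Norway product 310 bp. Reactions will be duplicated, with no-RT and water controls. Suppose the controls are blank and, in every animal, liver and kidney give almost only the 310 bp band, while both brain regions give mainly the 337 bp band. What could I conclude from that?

If the conclusion proved wrong despite blank controls, the likeliest place to look would be the use of strain as a marker of parental origin, since no-RT and water reactions cannot test it.

One possibility is that the primers favour one allele. That would need to favour Fischer strongly in brain, yet the same primers give almost only Brown Norway product in liver and kidney. Any length bias should also favour the shorter, 310 bp product. Heteroduplexes formed late in 40 cycles could thicken the upper band and blur the exact ratio, but they require both alleles, so the brain would still differ sharply from the periphery. A hybrid genomic DNA lane would readily show any such distortion.

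The other possibility is that the Fischer allele is simply expressed better. A general strain advantage cannot explain the reversal between tissues, and liver and kidney show the expected paternal expression. The surviving alternative requires both relaxed imprinting in brain and a cis-acting strain difference there of roughly severalfold. Relaxation is credible, because Igf2 is biallelic in meninges and choroid plexus, but alone it would give similar amounts of both alleles. The additional large strain effect makes this the less likely explanation, although more litters from the same cross cannot exclude it.

The supported conclusion is that Igf2 allele usage is tissue-dependent in these rats. Liver and kidney use almost exclusively the paternal Brown Norway copy, whereas prefrontal cortex and hippocampus predominantly use the maternal Fischer copy. This is a qualitative bias in bulk tissue and does not establish complete paternal silencing or identify the expressing cells. A parent-of-origin effect is the likeliest explanation, and calling it reversed imprinting would require the reciprocal cross. With Brown Norway mothers, brain should then give mainly 310 bp, and liver and kidney 337 bp.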